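**Coincident bands**

A separation by size cannot distinguish molecules of the same size. On a pulsed-field gel, for example, a circular bacterial plasmid opened by a nuclease can land on top of a linear plasmid of similar length. The shared band is attributed to the plasmid already known, and the second goes uncounted until sequencing or a specific probe reveals it.

**Worked case**

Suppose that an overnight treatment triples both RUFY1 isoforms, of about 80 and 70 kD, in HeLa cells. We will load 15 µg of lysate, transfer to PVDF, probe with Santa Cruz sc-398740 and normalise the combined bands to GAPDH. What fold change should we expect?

Here again a band is assigned to its expected occupant, with the short isoform in place of the known plasmid. The overlooked occupant is an unidentified cross-reacting protein: in HeLa, this antibody's 70 kD band remains after RUFY1 knockdown.

Expect less than threefold, provided that this protein stays constant. If it supplies a fraction f of the combined control signal, the observed change is (1 − f) × 3 + f. Equally bright control bands would give only twofold.

To recover the tripling, quantify just the 80 kD band, keeping the non-specific one out of all boxes. Divide by GAPDH and the same blot's control mean, and describe the result as long-isoform rather than total RUFY1.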